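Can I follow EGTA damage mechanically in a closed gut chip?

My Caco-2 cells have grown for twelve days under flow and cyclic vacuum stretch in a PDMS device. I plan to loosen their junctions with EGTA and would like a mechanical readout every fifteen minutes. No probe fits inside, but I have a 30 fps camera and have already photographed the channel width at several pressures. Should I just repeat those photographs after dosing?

Best answer: Film the recoil instead. Cells too soft to alter the stretched width can still slow its return, by perhaps half again.

Hold 10% strain until steady, vent abruptly and record for at least five seconds. After any instant jump, fit strain to ε(t) = ε_rest + A·exp(−t/τ_c). Finish by trypsinizing the cells off and remeasuring with the same tubing. Damage should move the retardation time τ_c toward that bare value.

Success varies between labs, so first confirm that a healthy chip and its stripped baseline differ beyond repeat scatter.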